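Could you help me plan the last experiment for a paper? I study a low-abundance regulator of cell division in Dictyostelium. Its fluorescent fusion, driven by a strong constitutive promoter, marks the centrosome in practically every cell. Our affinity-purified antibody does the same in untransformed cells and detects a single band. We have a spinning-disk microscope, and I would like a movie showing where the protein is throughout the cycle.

Make a knock-in for that movie. Overexpression can turn a brief visitor into an apparent resident. Your antibody could give the same picture by binding a permanent coiled-coil protein that runs at the same size, even after affinity purification. Since the two errors point the same way, neither result confirms the other.

1. Flank codon-optimized mNeonGreen and a resistance cassette with the final 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Add no promoter for the fusion. Linearize, transform and verify replacement by genomic PCR.
2. If the signal is weak, switch to tandem mNeonGreen with a flexible linker, encoding the copies differently to limit recombination. Do not increase expression.
3. Coexpress red tubulin. Interphase microtubule breakdown is time zero, and spindle elongation marks anaphase.
4. Keep log-phase cells overnight in low-fluorescence medium, then refresh it with 2 mg/mL ascorbic acid to limit light damage. Record about ten slices, 0.3 µm apart, every 15 seconds. A random field usually gives a division within a couple of hours and lets you catch arrival before mitosis.
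5. Score appearance and disappearance in each cell. Mitosis varies in length, so convert event time t to t/A before anaphase and (t−A)/(C−A) afterward, where A is anaphase onset and C is cytokinesis. Negative values precede mitosis. Report means, standard deviations and cell numbers.
6. Compare growth, development and mitotic duration with the parent. Check that the fraction of positive unsynchronized cells roughly matches the fraction of the cycle occupied.

If a healthy knock-in contradicts your images, favor it, but write "not detectable," because faint pools can be missed and tags can alter targeting. Evidence for the cross-reaction explanation is thin, so test it by staining null or depleted cells. Staining that passes this control remains good evidence.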